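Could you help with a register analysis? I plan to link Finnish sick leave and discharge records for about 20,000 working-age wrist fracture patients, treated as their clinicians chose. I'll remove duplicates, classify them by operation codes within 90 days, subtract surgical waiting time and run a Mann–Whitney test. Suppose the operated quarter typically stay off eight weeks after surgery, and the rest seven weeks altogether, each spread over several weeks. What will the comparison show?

If this comparison gave a wrong answer despite clean linkage and correct operation codes, the likeliest unseen step would be the clinician's choice of treatment. Operated patients may differ in age or sex, and the test cannot separate those differences from surgery. To erase a one-week gap, however, the imbalance must be substantial. As a rough illustration, a five-year age difference at three extra days of leave per decade contributes only a day or two. Sex would similarly need both a large imbalance and a large effect. Fracture severity and manual work could matter more, but they would change the explanation for the gap rather than its presence in the records.

Further back, Finnish sickness allowance records generally miss absences shorter than the roughly ten-working-day waiting period. That could distort a comparison of brief absences, but with typical durations of seven and eight weeks, relatively few patients should be lost.

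The samples are about 5,000 and 15,000. Assuming a standard deviation of roughly three weeks, a randomly chosen operated patient would have the longer leave in about 59% of pairings, giving a z statistic near 20. Even twice that spread would leave a clear result.

The comparison should therefore show about one week more sick leave in the operated group after subtracting waiting time, with p far below 0.001 and considerable overlap between individuals. Total absence from injury will differ by that week plus the wait. This describes patients as they were treated, without establishing that surgery caused the extra week.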